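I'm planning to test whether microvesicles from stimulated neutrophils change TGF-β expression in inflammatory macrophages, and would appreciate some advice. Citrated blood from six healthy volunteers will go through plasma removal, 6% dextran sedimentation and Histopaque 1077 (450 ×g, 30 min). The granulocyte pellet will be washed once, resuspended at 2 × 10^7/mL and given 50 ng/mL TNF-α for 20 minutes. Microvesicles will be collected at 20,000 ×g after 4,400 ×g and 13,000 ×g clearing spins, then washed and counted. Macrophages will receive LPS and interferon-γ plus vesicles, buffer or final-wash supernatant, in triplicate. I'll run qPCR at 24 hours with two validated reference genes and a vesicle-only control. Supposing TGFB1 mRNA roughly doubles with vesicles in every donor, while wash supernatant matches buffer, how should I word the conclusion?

Calling these vesicles neutrophil-derived depends on which cells were shedding them, and monocytes are the obvious alternative source. On Histopaque 1077, however, they stay at the interface while granulocytes pellet, typically leaving roughly 1% or less in your preparation. To supply much of the material in 20 minutes, they would have to shed tens of times more per cell than TNF-stimulated neutrophils. There is little reason to expect that, so the usual attribution is reasonable.

The final-wash supernatant matching buffer argues against residual TNF-α or other soluble carryover, and a doubling in all six donors against two validated reference genes is convincing. Average the triplicates, analyse ΔCt values paired by donor, and report the fold change with its confidence interval. Keep the claim at the mRNA level, since that is what you measure.

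I would write: "Microvesicles from TNF-α-stimulated neutrophils increased TGFB1 mRNA approximately twofold at 24 hours in LPS/IFN-γ-treated macrophages (n = 6 donors), whereas final-wash supernatant had no detectable effect."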